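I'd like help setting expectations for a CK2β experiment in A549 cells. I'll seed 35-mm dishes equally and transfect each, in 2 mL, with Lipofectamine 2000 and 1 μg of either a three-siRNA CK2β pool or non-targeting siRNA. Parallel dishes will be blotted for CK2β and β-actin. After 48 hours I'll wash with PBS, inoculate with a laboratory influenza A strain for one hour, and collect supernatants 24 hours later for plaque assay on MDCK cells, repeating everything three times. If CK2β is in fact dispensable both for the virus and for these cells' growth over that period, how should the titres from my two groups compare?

I first want to know whether the siRNA dose could harm the cells. A duplex weighs roughly 13,500 g/mol, so 1 μg is about 75 pmol, or 37 nM in 2 mL. That is an ordinary concentration for A549 cells. Lipofectamine can cause some stress and cell loss, but both groups receive the same lipid and RNA load. To distort the comparison, toxicity would have to differ between sequences enough to change the number of productive cells by something like twofold, which is unlikely here and should be visible in the monolayers.

Next I consider what else the RNA does. Some duplexes induce interferon or silence unintended genes, and influenza would respond to either. However, short synthetic siRNAs are generally weak interferon inducers in these epithelial cells, and pooling puts each at only about 12 nM, reducing its individual off-target effects. I have no particular reason to expect a substantial imbalance.

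The PBS wash removes serum and leftover transfection complexes from both groups alike, and dilution for the plaque assay makes carryover onto MDCK cells negligible. With equal seeding and no growth effect, the same inoculum also gives the same multiplicity of infection.

I therefore expect essentially equal titres, with a knockdown-to-control ratio near one, even though the blot shows clear CK2β loss and unchanged β-actin. Individual repeats may differ by roughly twofold, without a consistent direction. Both groups might yield somewhat less than untransfected cells would, but that would not affect your comparison.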